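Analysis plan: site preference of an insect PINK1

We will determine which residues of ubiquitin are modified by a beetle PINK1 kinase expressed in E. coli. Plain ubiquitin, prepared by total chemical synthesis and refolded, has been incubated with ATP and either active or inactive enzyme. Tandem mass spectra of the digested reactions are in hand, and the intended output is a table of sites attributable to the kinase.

The conventional analysis searches for phosphopeptides and credits confidently localised sites to the added kinase, subject to the inactive-enzyme control. We will follow it. Substrates expressed in E. coli need more care, because they can arrive with phosphate on serine, threonine and tyrosine that phosphatase may not clear, and so require a baseline map of the same preparation. Our ubiquitin was made chemically and never passed through a cell. We will therefore report its sites as products of the reaction, excluding peptides from PINK1 itself and marking uncovered regions as unknown.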